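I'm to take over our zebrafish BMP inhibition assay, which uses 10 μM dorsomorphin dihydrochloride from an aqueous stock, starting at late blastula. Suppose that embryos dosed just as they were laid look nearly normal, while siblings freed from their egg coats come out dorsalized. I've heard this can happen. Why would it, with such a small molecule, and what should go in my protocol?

That pattern would fit how this preparation behaves. It gives moderate dorsalization once the chorions are off and far less when they stay on, although I can rely on the activity more firmly than on the loss.

The reason is unsettled. Perhaps the chorion restricts how much drug reaches the cells. Perhaps the act of removing it leaves the embryo more sensitive. Both would produce the same difference between my dishes, so I can't write that the chorion blocks uptake. Nor can I argue from the molecule's size that intact embryos must respond.

Happily, dosing dechorionated embryos works under either explanation, whereas extra drug, added DMSO and an earlier start are unproven substitutes. Nearly normal intact embryos would call for a repeat at the same concentration with the chorions off.

My protocol will therefore say to dechorionate all groups by one method, dilute the 10 mM aqueous stock 1:1,000 at late blastula, and give controls an equal volume of water. I'll confirm the response at 85% epiboly by the ventral spread of aldh1a2 and the loss of ventral cyp26a1.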